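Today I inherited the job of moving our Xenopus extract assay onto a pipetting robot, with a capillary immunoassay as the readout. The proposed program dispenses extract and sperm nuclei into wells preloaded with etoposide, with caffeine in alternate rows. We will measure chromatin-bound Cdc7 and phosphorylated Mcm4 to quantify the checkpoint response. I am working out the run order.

I should dispense etoposide roughly 30 minutes after the sperm, once nuclei are visible. In preloaded wells, topoisomerase II would get stuck on decondensing chromatin, giving stunted, Cdc7-poor nuclei regardless of checkpoint activity. My caffeine rows could then mislead me by restoring Mcm4 phosphorylation while Cdc7 stayed low. There is normally Cdc7 to spare, so that phosphorylation drop probably takes the shortage plus checkpoint-driven dephosphorylation. Experience elsewhere is mixed, so my first plate will test both dispensing orders, and I will inspect nuclear size alongside both protein readouts.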